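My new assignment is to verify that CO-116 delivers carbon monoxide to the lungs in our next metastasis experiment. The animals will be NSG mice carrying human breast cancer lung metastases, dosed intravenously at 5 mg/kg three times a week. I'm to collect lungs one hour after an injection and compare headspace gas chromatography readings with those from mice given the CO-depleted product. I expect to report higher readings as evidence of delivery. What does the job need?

Each reading will come from CO the mouse makes itself, plus whatever the prodrug has added that remains at collection, plus any assay background. The control group estimates everything except the addition. My comparison works when that addition is large enough to stand out from the scatter.

It doesn't always. In immunocompetent C57BL/6 mice with EO771.lmb metastases, the same prodrug can slow tumors with no measurable lung rise at an hour, likely because native CO hides it. There I wouldn't reject a dose over a flat reading. But mine are NSG mice with human tumors, and at this regimen and sampling time their lung CO does rise. I needn't settle whether immunity, strain or something else explains the contrast. The measurement suits my question, so I'll proceed in the ordinary way.

1. I'll assign treated and control mice concurrently and stagger injections so that every lung is collected at one hour.

2. I'll set group size from 16×(standard deviation/difference)², using our assay's scatter and the smallest increase I need to detect.

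3. I'll weigh and seal samples promptly, handling both groups identically, since escaped gas would shrink the difference.

4. Each run will include a tissue-free blank to reveal background and a CO-spiked homogenate to check recovery. If either fails, I'll repair the assay before interpreting the lungs.

5. I'll convert the peaks to pmol/mg against standards and calculate the treated mean minus the control mean, with its 95% confidence interval, counting each mouse once.

An unexpectedly flat result would send me back to the injections and sample handling. Whether the tumors respond is a separate question for the imaging and histology.

I'll keep the planned one-hour collection and report a clear increase over the CO-depleted controls as evidence that CO reached the lung.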